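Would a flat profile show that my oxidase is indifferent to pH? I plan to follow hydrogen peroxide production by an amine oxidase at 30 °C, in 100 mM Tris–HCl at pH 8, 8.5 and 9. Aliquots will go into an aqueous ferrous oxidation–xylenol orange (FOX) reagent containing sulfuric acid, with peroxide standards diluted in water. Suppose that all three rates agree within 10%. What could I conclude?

Best answer: Your standards sit in one liquid and your samples in three others. Equal signals mean equal amounts only if the method is equally sensitive in all of them. Otherwise a rising sensitivity can cancel a falling yield and leave a convincing plateau.

There is reason to suspect that here. In the methanolic FOX assay used for lipoxygenase, cumene hydroperoxide gives about double the signal in Tris at pH 10 as at pH 8, with much of the rise already present at pH 9. That happens despite 440 mM perchloric acid, and nobody is sure why. Your peroxide and reagent differ, so the size and even the direction need checking. If the trend carries over, your flat profile would hide an enzyme that loses activity towards pH 9.

You can't count on excess acid to make FOX independent of buffer and pH. Prepare a blank and a hydrogen peroxide series in each of your three buffers, at 100 mM and from the reaction bottles. Develop them alongside the samples and fit each linear range separately. Subtract no-enzyme controls and convert each sample with its own slope. You can claim a plateau over this range if the rates still agree after that.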